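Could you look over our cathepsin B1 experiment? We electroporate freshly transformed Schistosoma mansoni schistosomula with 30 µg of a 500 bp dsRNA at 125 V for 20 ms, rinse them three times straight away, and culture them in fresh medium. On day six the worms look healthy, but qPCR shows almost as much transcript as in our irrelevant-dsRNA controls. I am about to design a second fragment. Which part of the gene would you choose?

Keep your fragment for now and change the delivery. These larvae are silenced mainly by continued soaking, probably because they start swallowing dsRNA almost immediately, and your rinses remove that supply. Pulsing and washing gives only about 0–15% knockdown of gut transcripts like yours and about half for tegument transcripts. Soaking alone usually exceeds 75% for both.

Skip the pulse and leave about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Results are mixed across laboratories, so run your present protocol alongside, with irrelevant-dsRNA controls for each.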